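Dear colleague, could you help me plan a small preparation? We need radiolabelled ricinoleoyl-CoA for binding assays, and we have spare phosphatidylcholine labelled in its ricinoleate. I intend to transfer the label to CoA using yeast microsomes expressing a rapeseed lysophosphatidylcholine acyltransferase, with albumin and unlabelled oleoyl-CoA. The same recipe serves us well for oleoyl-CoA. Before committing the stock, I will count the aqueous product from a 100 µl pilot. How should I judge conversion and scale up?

Plan on recovering free ricinoleic acid, because little of the ester will survive. Yeast thioesterases attack it about five times faster than oleoyl-CoA. The albumin that protects your usual product barely protects this one, and unlabelled oleoyl-CoA will not save it. An aqueous count would suggest failure even with excellent transfer.

1. Extract the pilot with acetic acid and chloroform/methanol, keeping everything.
2. Count free ricinoleic acid from the chloroform phase after thin-layer chromatography.
3. Wash the aqueous phase and denatured albumin three times with chloroform, then measure their acyl-CoA label.
4. Calculate transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity.
5. Include a tube with dithionitrobenzoic acid in excess over thiols to scavenge CoA. Both products should fall to traces unless a phospholipase is responsible. Leaving out CoA is insufficient, since hydrolysis of oleoyl-CoA regenerates it.

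The sum tells you how well the enzyme works, but only surviving acyl-CoA counts as preparative yield, so scaling up will mainly make more acid. Recover that acid and couple it to CoA separately, either chemically or with an acyl-CoA synthetase. Try that conversion on a small portion first.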